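Finding most of a pathway's genes in stool DNA seems to prove that gut bacteria can run it. Yet in short bowel syndrome, several bile acid conversion genes appear where the products are nearly absent, probably because other bacteria carry similar enzymes. A majority vote among those genes overcalls the pathway.

In mouse colon, the standard surface markers for dendritic cells, which prime immune responses, also admit unusual macrophages. Counts rise, and macrophage behaviour enters the dendritic cell results. Two further stains, CD14 and CD26, separate them.

In both cases, an accepted identifier takes in more than its name promises.

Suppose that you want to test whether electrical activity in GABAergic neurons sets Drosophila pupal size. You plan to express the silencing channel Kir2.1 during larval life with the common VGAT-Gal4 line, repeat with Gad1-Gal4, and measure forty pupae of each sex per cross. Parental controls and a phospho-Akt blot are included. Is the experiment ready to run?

Here too, markers alone decide identity, so anything else that carries them will be counted under the wrong name.

| Part | Stool | Colon | Fly |
|---|---|---|---|
| Identifier | Gene vote | Surface markers | Drivers |
| Target | Pathway carriers | Dendritic cells | GABAergic neurons |
| Also included | Probably other bacteria | Macrophages | GABA-negative neurons |

The plan could therefore exaggerate GABAergic control of size, and it isn't ready. The two drivers have different larval patterns, each overlapping only partly with GABA. Only VGAT-Gal4 includes the insulin-producing cells (IPCs), which regulate growth, so equally small pupae could result from silencing different neurons. Normal phospho-Akt wouldn't exclude IPCs.

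Stain both patterns for GABA and Ilp2. Unlike in the colon, staining can't finish the job, because you need to know which cells cause an effect. Add an Ilp2-Gal4 cross, and run VGAT-Gal4 with and without Ilp2-LexA and LexAop-Gal80, which should block Gal4 in IPCs. Verify reporter loss there. Full recovery of size would implicate IPCs, partial recovery would suggest several sites, and none would point elsewhere.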